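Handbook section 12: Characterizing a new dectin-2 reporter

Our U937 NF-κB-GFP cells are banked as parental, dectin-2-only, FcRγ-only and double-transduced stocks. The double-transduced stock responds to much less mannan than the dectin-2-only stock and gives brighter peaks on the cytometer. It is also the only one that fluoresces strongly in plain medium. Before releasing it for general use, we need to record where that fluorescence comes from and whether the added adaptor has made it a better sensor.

1. Grow the cells for 48 hours in 25 mM mannose, 25 mM galactose or plain medium. Sensitized dectin-2 probably detects the culture's own glycans, so omitting mannan does not remove all ligand. Mannose competes without clustering the receptor, galactose is the nonbinding control, and the wait lets old GFP clear.
2. Measure after a 16-hour mock stimulation, keeping the sugars present. Record a mannose-specific drop as likely self-recognition. Leftover signal could be incomplete competition, lingering GFP or spontaneous activity.
3. Confirm that mannose spares an unrelated pathway, such as dectin-1, because it can alter metabolism. Evidence across cell lines is thin, so test every new stock.
4. Acquire about 100,000 cells per stock over ten doses, from zero to saturation. Brighter, more sensitive cells can distinguish doses less well.
5. Bin GFP and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, with H = −Σp log₂p. This gives channel capacity.
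6. Subsample at several sizes N and extrapolate to 1/N = 0, because sparse bins inflate capacity. Use binning where estimates plateau and shuffled data score near zero. Prefer the higher-capacity stock for measuring doses.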